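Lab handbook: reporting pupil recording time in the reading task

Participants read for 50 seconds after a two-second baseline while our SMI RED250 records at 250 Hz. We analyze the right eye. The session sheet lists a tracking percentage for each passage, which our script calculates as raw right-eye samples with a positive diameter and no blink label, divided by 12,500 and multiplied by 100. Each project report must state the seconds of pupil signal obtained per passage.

Multiply the sheet's percentage by the passage duration.

That shortcut fails when the percentage is SMI's own tracking ratio, which does not count blink-labeled samples as lost. Because SMI's blink detection apparently has no maximum duration, long dropouts can pass as blinks, and a trial rated 98% can lack over a third of one eye's data. Our script counts only valid samples in the analyzed eye against the full passage length. A dropout lowers our percentage whatever its label, so the figure already is coverage.

1. Calculate measured seconds as the percentage divided by 100, times 50. For example, 92% corresponds to 46 seconds. No second count is needed, since this equals the valid sample count divided by 250.

2. Apply the project's usual coverage limit and exclude passages containing a blink over 5,000 ms. The percentage gives the total loss correctly, while the blink rule identifies loss concentrated in one long stretch.

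3. Check that the baseline has at least 200 valid samples and no blink over 500 ms. The sheet describes only the reading period, and an unreliable baseline would affect every corrected value in it.

4. Clean the trace as usual, removing 100 ms on either side of blinks because the moving eyelid distorts diameter. Divide the remaining valid samples by 250 to get usable seconds. Leave out interpolated values, since they are estimates.

5. State the median and minimum measured and usable seconds for retained passages, with exclusions under each rule. Readers can then see both the typical passage and the weakest one. Give the thresholds too, because they are practical choices that projects may adjust.

6. Include the script's definition of the percentage in the methods, so that others can reproduce the calculation.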